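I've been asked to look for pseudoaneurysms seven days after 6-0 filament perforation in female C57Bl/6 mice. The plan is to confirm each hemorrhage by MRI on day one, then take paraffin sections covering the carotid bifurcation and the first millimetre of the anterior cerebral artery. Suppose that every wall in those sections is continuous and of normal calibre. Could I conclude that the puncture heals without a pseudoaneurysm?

I would be reading normal tissue as repaired tissue, which works only if I know that it was injured. All I really know is where the tip was supposed to go. A stiff strand driven along a yielding tube can carry straight on when the tube turns, and then everything beyond the turn escapes puncture.

Is there a turn ahead of my sections? Yes, the internal carotid angles sharply just after entering the skull. The MRI would prove bleeding, but wouldn't place the hole in my block. I could report flawless healing while the pseudoaneurysms went into the waste with the skull base. So I couldn't draw that conclusion.

The evidence is limited, but in C57Bl/6 mice the filament usually appears to exit in that proximal segment, probably owing to the bend. I can't just move my narrow window there, since the site varies between mice and probably with strain or filament size.

I'll first map exits in freshly euthanized animals, leaving our filament in place. In the study, I'll cut flush with the carotid canal under direct vision, and keep the artery through to the proximal anterior cerebral artery and a middle cerebral stump. I'll section from the canal end, and examine the bony stump before calling any mouse free of a lesion.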